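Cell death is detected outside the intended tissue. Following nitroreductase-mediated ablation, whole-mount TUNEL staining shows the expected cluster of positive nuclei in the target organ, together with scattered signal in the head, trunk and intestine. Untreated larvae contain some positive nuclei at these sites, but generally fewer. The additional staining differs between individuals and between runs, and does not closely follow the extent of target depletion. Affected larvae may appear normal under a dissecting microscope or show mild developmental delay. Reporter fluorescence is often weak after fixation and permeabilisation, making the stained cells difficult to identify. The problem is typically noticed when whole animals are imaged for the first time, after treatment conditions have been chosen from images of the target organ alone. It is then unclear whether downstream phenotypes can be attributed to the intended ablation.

The likeliest cause is prodrug toxicity, particularly with metronidazole at around 10 mM for 24 hours or longer. Compare transgenic and nontransgenic siblings, each with drug or vehicle, and count nuclei blind in fixed regions of about ten larvae per group. Excess staining in treated nontransgenics indicates drug toxicity, whereas an excess confined to treated transgenics suggests ectopic nitroreductase or a consequence of the ablation.

For drug toxicity, test 2.5, 5 and 7.5 mM for 12 and 24 hours, scoring both target depletion and whole-body staining. Use fresh, fully dissolved drug protected from light, keep DMSO at 0.2% or below, and standardise larval age and density. If no clean window exists, titrate ronidazole from about 1 to 2 mM. The longer-term fallback is an NTR 2.0 line, which typically needs 1 mM metronidazole or less.

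If the excess requires the transgene, immunostain for the reporter, since its antigen usually outlasts its fluorescence. Include untreated larvae and an early treatment time point, before expressing cells disappear. Reporter in the affected cells indicates ectopic expression and usually calls for another founder or driver. If the target is the heart of a young zebrafish larva, injecting metronidazole into the caudal vein instead of bathing can make ablation more selective, probably because the heart receives the drug before it disperses. Sparing may be incomplete, so repeat the whole-body staining against vehicle-injected siblings. Reporter-negative death that follows target loss suggests secondary injury, although the poor correlation with depletion makes this less likely. In that case, measure phenotypes earlier.

If untreated counts also fluctuate between runs, staining variation is probably contributing. Standardise fixation and proteinase K digestion, process groups together, and include DNase-treated and no-enzyme controls, the latter revealing gut autofluorescence. Some developmental cell death is normal, so compare larvae of matching stage. Cleaved caspase-3 staining provides an independent check.

Downstream phenotypes can reasonably be attributed to ablation when they track target depletion, are absent from treated nontransgenic siblings, and persist under conditions that leave staining elsewhere near baseline.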